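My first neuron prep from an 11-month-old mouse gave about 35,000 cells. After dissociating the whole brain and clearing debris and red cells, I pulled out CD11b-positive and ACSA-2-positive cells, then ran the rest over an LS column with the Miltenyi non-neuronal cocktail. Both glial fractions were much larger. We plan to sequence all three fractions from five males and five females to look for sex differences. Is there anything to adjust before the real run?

Neither CD11b nor ACSA-2 selection is aimed at endothelium or oligodendrocytes, so you are relying on the cocktail to remove both. Sometimes it gives 90% purity or higher, and sometimes many of those cells end up among the "neurons." Your count cannot distinguish these outcomes, and unequal contamination could pass for a sex difference.

Start with RT-qPCR on that prep. Read Pecam1 and Cldn5 for endothelium and Olig2 for oligodendrocytes against Map2 and Tubb3. Add Aif1 and Gfap for leftover glia, plus Kcnj8 and Rgs5 for pericytes, which the beads below do not target.

Let the answer guide a second pilot, using ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. If Olig2 was prominent, try clearing oligodendrocytes with anti-O4 MicroBeads before continuing.
2. Centrifuge the negative fraction for 10 minutes at 300 × g and 4°C, then resuspend it in 80 µL.
3. Mix in 20 µL of cocktail and hold at 2–8°C for 5 minutes.
4. Go straight to 20 µL of anti-biotin beads, **with 10 µL of CD31 MicroBeads if endothelial markers were prominent**. Refrigerate for 12 minutes.
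5. Top up to 500 µL and pass through a rinsed LS column on the magnet. Keep the effluent, including two 1 mL washes.

Labs disagree on how clean this prep gets, and the gain from CD31 beads is poorly documented. Test it by leaving them out of half the suspension, pooling brains if needed. A three-cycle rise in Ct(Cldn5) − Ct(Map2) with beads would mean roughly eightfold less relative endothelial signal. If little changes, titrate them and watch for neuron loss.

Your yield is near the bottom of a range stretching from about 24,000 to 450,000 or more. Measure the RNA, because it may miss the roughly 100 ng needed for standard libraries. If so, use a single low-input method for everything you compare, including the plentiful glia.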